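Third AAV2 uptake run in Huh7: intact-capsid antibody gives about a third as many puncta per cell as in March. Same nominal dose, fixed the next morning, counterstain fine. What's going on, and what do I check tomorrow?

My best bet is that fewer capsids reached the cells, despite the same nominal dose. AAV2 sticks to plastic when dilute and can aggregate with freeze-thawing or low salt. If the lot changed, matching vector genomes also won't match capsids, because the antibody counts empty particles too.

Next comes cell state, since confluence and passage can alter uptake, followed by detection, where a tired antibody or weaker laser pushes dim puncta below threshold. A good counterstain doesn't test the capsid channel.

Tomorrow, I would check in this order:

- Reanalyze the March and current raw images identically, and compare acquisition settings and cell density. Fewer puncta of similar brightness suggest dose or uptake, fewer but larger ones suggest aggregation or perinuclear clustering, and uniformly dimmer ones point toward detection.

- Compare the records for vector lot, thaw count, inoculum volume, serum and exact fixation time. Capsids cluster, uncoat and degrade overnight, so a few extra hours can matter.

- Adsorb equal dilutions of your working vector and an untouched aliquot, ideally from the March lot, onto polylysine coverslips for 30 minutes, then fix and stain. Sparse or clumped particles from only the working tube implicate the vector. If both are dim, try fresh antibodies and check the microscope with beads.

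- If you have cells ready, bind the untouched vector for an hour at 4°C, wash and fix. Include a well with about 100 µg/mL heparin to define background. Weak binding despite good particles on glass points to the cells.

For the next run, use a fresh aliquot diluted just before use in low-binding tubes with 0.001% Pluronic F-68. Count a spare well to set the dose, match March's confluence and timing, and add a two-hour time point to separate entry from later loss.

If counts stay low, thaw early-passage Huh7, test for mycoplasma, and retiter by capsid ELISA and qPCR. Meanwhile, compare conditions only within each run.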